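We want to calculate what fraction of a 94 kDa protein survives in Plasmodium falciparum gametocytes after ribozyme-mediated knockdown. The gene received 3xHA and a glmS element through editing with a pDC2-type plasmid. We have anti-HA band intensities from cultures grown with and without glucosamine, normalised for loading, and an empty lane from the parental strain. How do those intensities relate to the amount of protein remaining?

Dividing treated by untreated intensity assumes the band contains only target. However, the plasmid's Cas9 may carry 3xHA and persist, appearing near 168 kDa with a presumed fragment near 95 kDa. With target signal T, surviving fraction f and constant fragment signal C, the ratio is (fT + C)/(T + C). If C equals T, complete loss reads as 50%. Parental cells cannot reveal C. Add stage-matched cells expressing that Cas9 without tagged target, confirm their 168 kDa band, and lengthen the run. Measure only the resolved, glucosamine-responsive band missing from both controls.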